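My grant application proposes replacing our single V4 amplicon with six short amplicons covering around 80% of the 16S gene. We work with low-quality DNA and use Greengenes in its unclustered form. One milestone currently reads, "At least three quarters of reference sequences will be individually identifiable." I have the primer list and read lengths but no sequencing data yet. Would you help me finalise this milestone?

Lower it to roughly 40%, about double what V4 achieves. Combining regions makes sets of indistinguishable sequences much smaller, but most entries still have a near twin whose differences lie outside the reads.

Your primers may shift that estimate, and you can check before submitting. Computationally amplify the entire deduplicated database, allowing about two mismatches per primer, and keep only sequenced, nonprimer bases. Group entries matching across all six regions, with amplification failure as a separate state. Base the milestone on the fraction that amplify and stand alone, and promise group-level reporting for the other amplified entries.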